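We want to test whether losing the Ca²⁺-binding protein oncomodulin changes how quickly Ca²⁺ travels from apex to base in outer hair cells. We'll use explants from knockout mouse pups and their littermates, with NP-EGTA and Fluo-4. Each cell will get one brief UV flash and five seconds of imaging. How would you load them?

Most people would worry about cumulative UV damage, but a single brief flash per cell sets that aside. I'd think harder about giving both groups reagents that do the same job as the thing you are studying. A probe that joins in a process can shift both baselines and conceal a difference. In yeast, a tagged piece of a prion protein can abolish a mutation's effect on aggregate size, possibly by compensating for the defect.

With whole-cell loading, you would wash out native buffers and substitute a steady supply of chelating cage. Patching can slow spread threefold, probably because that supply forms a sink. I suspect it could also make your genotypes look alike, leading you to dismiss the protein.

Use membrane-permeant esters and keep pipettes off the cells, since that matters more than knowing the concentrations. Load both genotypes side by side in DMEM with 20 µM NP-EGTA AM, 20 µM Fluo-4 AM and 250 µM sulfinpyrazone for 40 minutes at 37°C. Rinse three times in L-15, image promptly, and compare speeds within batches at similar response sizes.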